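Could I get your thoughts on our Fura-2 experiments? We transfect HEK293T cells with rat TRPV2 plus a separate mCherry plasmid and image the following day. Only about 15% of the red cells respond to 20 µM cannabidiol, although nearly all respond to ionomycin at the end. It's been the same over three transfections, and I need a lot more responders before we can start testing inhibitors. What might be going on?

My best bet is that the cells are getting a marginal CBD stimulus. Although 20 µM should activate rat TRPV2, CBD is readily lost to plastic and tubing and binds serum proteins. Dilute fresh stock into protein-free buffer in glass just before use, add it directly to the chamber, and watch for three to five minutes.

Next, many red cells may express little functional TRPV2. Ionomycin only shows that the dye reports calcium, and mCherry doesn't guarantee channel expression. Try a 5:1 to 10:1 ratio of TRPV2 to mCherry DNA, and compare 24 with 48 hours.

The third possibility is that high expressers are already calcium loaded or dying, since TRPV2 overexpression can be toxic. Check your existing recordings for rounded red cells with high resting ratios, and reduce the DNA if you find them.

To separate these, compare your usual delivery with direct addition on sister coverslips, then apply CBD plus about 200 µM 2-APB before ionomycin. Include mCherry-only controls, because both drugs have other calcium effects. Rescue by direct addition indicates delivery, rescue only by the combination suggests weak activation, and failure of both calls for immunostaining and sequencing the plasmid.

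If expression remains patchy, move to a bicistronic reporter or an inducible stable line, which is the better basis for inhibitor testing anyway.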